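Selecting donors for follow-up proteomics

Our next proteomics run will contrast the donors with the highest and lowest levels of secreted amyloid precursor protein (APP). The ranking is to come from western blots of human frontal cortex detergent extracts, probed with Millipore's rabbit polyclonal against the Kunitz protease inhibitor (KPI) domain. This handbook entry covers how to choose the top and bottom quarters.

1. Do not rank on total signal. In these extracts the antibody detects an unidentified band near 100 kDa in addition to the 120 kDa band that aligns with cleaved APP, so a total mixes the two.
2. Verify the positions in one or two extracts with antibodies specific to sAPPα and sAPPβ, using both because these cleaved forms can migrate differently. Compare with their upper bands, since the lower ones lack KPI.
3. Rank donors on the aligned band, normalized for loading, so that selection rests on identified material.
4. Measure the other band separately and repeat the ranking with it included. If the chosen donors change, record both lists, because the proteomics depends on who is picked.
5. Describe the groups as high and low in pooled KPI-containing APP. Full-length APP can carry this domain too, so the ranking does not establish secretion. If cleaved APP must be the criterion, rank with the cleavage-specific antibodies instead.

A colleague asks, "What is that lower band, and would knowing change whom we pick?" It could be immature APP, the related protein APLP2, or an APP fragment cut at another site. None has been confirmed, but none would be the sAPPα or sAPPβ that you set out to rank. Select donors on the aligned band.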